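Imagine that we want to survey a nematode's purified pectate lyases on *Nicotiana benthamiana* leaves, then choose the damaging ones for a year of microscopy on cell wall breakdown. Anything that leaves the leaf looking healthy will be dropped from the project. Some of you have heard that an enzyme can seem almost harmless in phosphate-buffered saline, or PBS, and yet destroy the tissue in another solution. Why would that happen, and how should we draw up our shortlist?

It does happen. One such enzyme macerates within hours at pH 3.8 and hardly marks the leaf in PBS. Most likely, the better buffer brings it close to its pH optimum, although PBS might just be a poor vehicle, perhaps because phosphate ties up calcium.

We can act without settling that. Measure each enzyme's activity on polygalacturonic acid across pH, dialyze it into a phosphate-free buffer near its peak, and infiltrate at 0.3 to 0.5 mg/mL alongside the same buffer without protein. No enzyme comes off our shortlist until it has had that test.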